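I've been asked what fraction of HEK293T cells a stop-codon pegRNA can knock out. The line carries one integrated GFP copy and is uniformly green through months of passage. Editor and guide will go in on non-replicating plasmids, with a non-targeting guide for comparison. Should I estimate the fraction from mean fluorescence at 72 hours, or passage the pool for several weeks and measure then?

Spontaneous silencing would be the usual objection to waiting, but this line holds its expression for months.

What bothers me is that the early reading is taken with the tool still on its target, against a control where it never arrives. Anything caused by simply being there will be booked as the intended activity. It's like staining mast cells, which take up antibodies regardless of specificity: an antibody-free control makes that binding look like a real marker.

Here any extra dimming would come from nickase at GFP, pushing the early knockout estimate up, while long-lived GFP made before editing would push it down. On plasmid reporters, targeting a nickase can reduce protein even though nothing is written and mRNA stays level. Nobody knows how. For my integrated copy that's a suspicion, but a flat RT-qPCR wouldn't dispel it.

I'll take the later reading, since the background should matter little once the editor is gone. I'll confirm its loss, and remember that the pool's composition could drift. I'll also transfect a matched group with the same pegRNA and Cas9 H840A lacking reverse transcriptase. Comparing that with the non-targeting group should reveal any early dimming and whether it fades. At 72 hours and at the end, I'll deep-sequence the site and take efficiency from the proportion of aligned reads bearing exactly the intended stop.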